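Whatever we call inactive may be only mostly inactive, and growth can make the difference enormous. Think of soil irradiated to sterilize it. A few resistant bacteria can survive, escape an initial test, and perhaps flourish once water is added. Their colonies are then credited to the strain you introduced.

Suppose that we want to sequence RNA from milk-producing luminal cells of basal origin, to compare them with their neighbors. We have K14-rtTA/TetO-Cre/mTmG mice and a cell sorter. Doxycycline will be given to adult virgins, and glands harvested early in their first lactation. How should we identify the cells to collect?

Sorting by color assumes that labeling ceased, and rare exceptions can multiply. Our pulse-labeled cells are the introduced strain, while luminal cells that recombine later are the survivors. Both are green, so we could publish a profile of "converted" cells that were luminal all along.

This driver can label luminal cells during pregnancy without doxycycline, even when it is strictly basal in virgins. Before sequencing, therefore, collect never-induced mothers with all three transgenes at the same stage and parity. Measure the green luminal fraction and clone frequency in each mouse, and compare with induced mothers. If you find no excess, treat those cells as probable leak and do not sequence them as basal descendants.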